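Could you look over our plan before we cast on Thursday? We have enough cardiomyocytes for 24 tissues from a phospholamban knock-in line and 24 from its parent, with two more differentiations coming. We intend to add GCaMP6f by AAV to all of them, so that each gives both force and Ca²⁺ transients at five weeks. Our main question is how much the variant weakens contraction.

Keep eight tissues per line untransduced, give eight empty vector, and give eight GCaMP6f at the same viral dose. Repeat this in each differentiation. Weeks of Ca²⁺ buffering by the sensor can partly treat mutants while slightly weakening controls, so transducing everything could conceal much of your deficit.

Answer your main question with untransduced tissues: 1 − mean mutant force / mean control force. The bias may differ in your lines, so check whether the deficit shrinks with sensor relative to empty vector. Treat the transients as coming from potentially rescued tissue.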